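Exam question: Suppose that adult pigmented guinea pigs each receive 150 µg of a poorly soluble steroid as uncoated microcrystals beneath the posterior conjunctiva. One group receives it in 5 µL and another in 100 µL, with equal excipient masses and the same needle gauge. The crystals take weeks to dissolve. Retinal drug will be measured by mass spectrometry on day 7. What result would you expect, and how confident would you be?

Model answer: The groups receive the same lasting store of drug, laid out over different areas. Where uptake competes with removal, extra area serves both processes, so broader coverage need not mean greater delivery.

Here the larger bleb covers more sclera, but it also lies against more conjunctival blood vessels and lymphatics. A prediction that counts only sclera would favour 100 µL, and might rank the groups backwards.

The direction cannot be deduced from this alone. It is known, on limited evidence, for sunitinib pamoate microcrystals in rats and rabbits: at a fixed dose, a small, concentrated injection can give severalfold higher retinal levels after a week. The compact deposit probably loses less to the circulation, though this explanation is untested. I would therefore suspect that the 5 µL group will be higher, without promising a ratio for another drug in another species.

To settle it, I would assay the needle output to confirm that both groups receive 150 µg, record reflux, and measure drug in the retina and at the injection site just after dosing and on days 7 and 14. An immediate deficit at the large bleb would suggest leakage or underdosing, whereas a steeper decline would suggest faster clearance. Pending that check, I would choose 5 µL for sustained retinal delivery.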